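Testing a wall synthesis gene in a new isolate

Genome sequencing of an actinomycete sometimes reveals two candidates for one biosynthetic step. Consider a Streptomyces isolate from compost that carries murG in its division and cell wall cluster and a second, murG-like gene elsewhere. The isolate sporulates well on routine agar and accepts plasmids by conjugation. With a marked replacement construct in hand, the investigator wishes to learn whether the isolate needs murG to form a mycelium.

Most workers would select on routine agar and read failure as essentiality. However, a wall mutant can be unrecoverable on a medium that later supports it, even with a backup enzyme. Select in parallel on L-phase medium (LPMA), containing 20% sucrose, and keep those candidates on it through the second crossover. Once PCR shows no intact murG, transfer them promptly to routine agar and check for hyphae. This approach rests on one gene in Kitasatospora viridifaciens and requires a functional substitute, so let the paired plates show whether it applies to the isolate.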